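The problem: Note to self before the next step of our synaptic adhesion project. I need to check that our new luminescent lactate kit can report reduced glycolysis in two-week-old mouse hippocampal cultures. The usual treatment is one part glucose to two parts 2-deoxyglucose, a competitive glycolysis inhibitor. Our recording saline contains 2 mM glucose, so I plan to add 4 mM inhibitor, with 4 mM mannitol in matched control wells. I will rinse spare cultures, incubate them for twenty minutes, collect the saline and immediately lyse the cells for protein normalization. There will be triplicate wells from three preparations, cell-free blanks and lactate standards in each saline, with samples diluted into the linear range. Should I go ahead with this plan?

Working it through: Let's see what else these ingredients could be doing. The inhibitor is phosphorylated by hexokinase, so it consumes ATP and traps phosphate as well as competing with glucose. That would matter if you were attributing a synaptic effect to glycolysis, but here you only need lactate output to fall. Could the ATP loss dim the luciferase directly? You are assaying collected saline, and kits of this kind supply their own reaction components, so cellular ATP shouldn't set the signal. Any direct effect of either additive on the detection enzymes will show in the standards made in each saline.

Mannitol is next. It barely enters cells, whereas deoxyglucose does, so the osmotic match is imperfect. But we are talking about 4 milliosmoles in roughly 300, which is too little to worry about. It also scavenges hydroxyl radicals, though I see no plausible route from that to a large lactate change in twenty minutes.

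What about the cells finding other fuel? Hippocampal cultures usually contain astrocytes, whose glycogen can feed glycolysis without passing through hexokinase, and some glucose will still win the competition. That could leave residual lactate, so I wouldn't expect zero, but a partial fall answers your question. Lactate carried over from the growth medium could hide that fall, except that you already rinse it away.

Then there is the denominator. Sugars can interfere with copper-based protein assays, but you remove the saline before lysis, leaving only traces. Twenty minutes is also too short for much protein loss, and since the cultures are spares, any later toxicity costs you nothing.

Finally, will there be enough signal? Even a few micromolar lactate is normally measurable by luminescence, and I would expect mature cultures to release more than that into an ordinary well volume. Too much is the likelier problem, and your dilutions cover it.

None of these objections survives, and I am fairly confident you will see clearly lower lactate with the inhibitor in all three preparations. Go ahead as planned.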